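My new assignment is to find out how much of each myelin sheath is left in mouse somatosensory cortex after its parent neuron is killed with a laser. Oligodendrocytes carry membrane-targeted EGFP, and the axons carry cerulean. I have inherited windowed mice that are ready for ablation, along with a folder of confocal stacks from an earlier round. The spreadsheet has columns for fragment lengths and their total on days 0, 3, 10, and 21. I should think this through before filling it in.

That total assumes there is nothing between the fragments. But a sheath can outlive its axon by weeks as bright pieces held together by very thin membrane, and a confocal can render that membrane as darkness. Every micrometer it misses would go into my spreadsheet as lost myelin. Finding the same gap on days 10 and 21 would prove little, since a dim bridge could escape detection twice.

So the new mice go on the two-photon from day 0. I will use 950 nm rather than 920 nm for the sheaths, to avoid exciting cerulean, with the 20×, 1.0 NA water lens and planes 1.5 µm apart. First I need a pilot on sheaths already without axons, where I can adjust power, averaging, and threshold until the bridges clear the background.

At baseline I will select sheaths running roughly level with the pia and save their traces. Surrounding landmarks will let me place each trace on later stacks. I will draw on projections of about eight planes and check any suspected break in single planes at high contrast.

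Each sheath gets one length, running through bright and dim parts alike. I will take off only ends that have receded and empty gaps longer than the conventional 1.5 µm or so. The final column becomes 100 × current length / baseline length.

If spectral confocal reflectance is available, compaction gets its own column: reflective length, from merged 448, 488, 552, and 638 nm images, over EGFP length. Losing reflectance does not mean the membrane has gone.

The old folder can still show that sheaths outlast axons, provided I label its lengths as likely lower bounds. I have no correction factor, because the bias has only been inferred qualitatively, and two-photon may not catch everything either. One session imaging affected and healthy sheaths on both microscopes should show whether our confocal falls short specifically on the affected ones.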